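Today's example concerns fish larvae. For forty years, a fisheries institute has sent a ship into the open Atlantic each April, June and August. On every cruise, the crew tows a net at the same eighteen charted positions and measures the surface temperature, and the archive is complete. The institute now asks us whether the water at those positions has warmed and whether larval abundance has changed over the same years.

When would a shipboard record mislead us? If routes wander across an open-ocean province, sampling can offset all of its warming, despite corrections for latitude and month. We would then compare identical temperature models for the visited cells and the whole regional grid. But this crew returns to eighteen unchanging positions in unchanging months, so geography cannot creep into the time trend. We simply fit temperature = station effect + month effect + b × year + error, allowing for correlated observations. We model larval counts with the same predictors and report both trends for those stations.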